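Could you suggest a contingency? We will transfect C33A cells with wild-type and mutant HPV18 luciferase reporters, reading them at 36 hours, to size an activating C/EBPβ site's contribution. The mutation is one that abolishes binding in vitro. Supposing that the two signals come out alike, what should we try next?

Many would suspect too mild a mutation, but yours eliminates binding.

I would look at your reliance on a single familiar host. When a stock lacks a pathway, everything needing that pathway looks ineffective. A dengue drug that works in normal cells can fail in interferon-unresponsive mice, possibly for that reason. You could likewise write off a functional site because of the cells around it.

In C33A, losing an activating C/EBPβ site can make little difference, even though activity drops about fourfold in HeLa. A shortage of the SWI/SNF ATPases BRM and BRG1 may be why. Some labs find otherwise, so verify it yourself.

Repeat with the same plasmid preparations in both lines, plus keratinocytes if available, and include a proven activating-site mutant. Skip overexpression, which can stimulate the promoter even when the site contributes nothing. Take your effect size from cells in which the proven mutant falls below wild type.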